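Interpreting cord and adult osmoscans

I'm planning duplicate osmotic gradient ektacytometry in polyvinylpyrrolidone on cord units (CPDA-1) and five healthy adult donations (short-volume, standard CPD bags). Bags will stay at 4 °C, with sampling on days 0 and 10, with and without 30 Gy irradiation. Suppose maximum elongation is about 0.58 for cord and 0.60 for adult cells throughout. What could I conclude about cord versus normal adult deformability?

If this comparison proved wrong despite agreeing duplicates, I would look first at the adult reference. A short donation in a standard bag receives excess acidic CPD per cell, and every adult sample, including the day 0 and unirradiated controls, would share that exposure. Could it lower adult deformability enough to make cord cells look misleadingly normal?

To conceal a substantial deficit, it would have to depress the adult maximum by several hundredths. Yet 0.60 is about what healthy adult cells give on commonly used instruments. The damage would also have to be complete on day 0 and then progress no further through storage and irradiation, which seems unlikely. Excess anticoagulant mainly affects pH and cell water initially, and the cells are heavily diluted in buffered polyvinylpyrrolidone before being scanned across osmolalities. Any remaining hydration change should move the curve sideways more than it lowers the peak. The difference between CPD and CPDA-1 also seems minor for this measurement, since ten days is well within the storage life of both.

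I also wonder whether the peak misses something. Cord cells are larger and can differ in hydration and surface-to-volume ratio, so similar maxima needn't mean identical osmoscans or equal passage through narrow capillaries. That limits the scope of the claim without undermining it. I would report Omin and Ohyper alongside the bag fill volumes, because those indices are more sensitive to collection conditions.

I would conclude that cord cells have maximum deformability close to that of normal adult cells, about 0.02 or 3% lower in these samples, with no detectable change in either after ten days at 4 °C or 30 Gy. Whether that small gap is real depends on the spread between donors, but the short-volume bags are unlikely to be hiding a large one.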